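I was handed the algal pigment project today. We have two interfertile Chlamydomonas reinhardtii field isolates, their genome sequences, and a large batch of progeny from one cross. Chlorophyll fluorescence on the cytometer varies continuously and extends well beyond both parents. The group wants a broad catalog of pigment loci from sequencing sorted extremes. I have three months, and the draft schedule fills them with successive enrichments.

What would those enrichments act on? Each cell inherits long parental segments. The spread beyond the parents suggests that both carry alleles pushing in each direction, and a segment holding one of each could look neutral. I could enrich for weeks and still miss both.

My time should go first to breaking up those segments, which should also sharpen the peaks. I will mate the progeny in bulk, recover and germinate many zygospores, and then do it all again, making three meioses. I won't select on pigment along the way, since I could lose useful alleles with their neighbors.

Only then will I sort the outer 5% on each side, adjusted for size. Repeat enrichments get whatever time remains, because they mostly amplify what is already visible. I will sequence both pools, keep the sign of allele frequency differences when smoothing, and set thresholds using samples from before and after a pigment-blind sort.

Experience in yeast is mixed, and I can't assume it transfers to algae. I'll map some first-generation progeny alongside and see which population yields more reproducible loci.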